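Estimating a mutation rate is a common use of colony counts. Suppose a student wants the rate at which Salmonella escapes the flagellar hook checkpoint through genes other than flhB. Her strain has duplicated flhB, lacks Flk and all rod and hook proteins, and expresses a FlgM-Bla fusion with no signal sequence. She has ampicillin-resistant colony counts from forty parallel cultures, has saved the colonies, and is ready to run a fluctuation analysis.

The colonies must be classified before the counts are fitted. Once duplication hides recessive flhB mutations, roughly half the survivors may carry prl alleles of secY. These send the unaltered fusion through Sec and have not escaped the checkpoint at all. The proportion is poorly established, so measure it instead of simply halving the answer.

Introduce a fliP deletion into each saved isolate. For each culture, calculate:

flagellar count = total count − isolates still resistant without fliP.

Fit the rate to these corrected counts. Examine the excluded isolates for secY substitutions and for deletions that attach the FlgA signal peptide to the fusion.

Next, establish what the corrected rate describes. It need not reflect a new regulator or a longer structure. Partial damage to the export pore can allow FliK to trigger switching with nothing to measure, presumably because FliK passes through more slowly. Suspect this when deleting fliK and restoring flk each abolish resistance, and sequence fliP, fliQ and fliR. Since pore mutants require the absence of Flk, report the rate as specific to that background.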